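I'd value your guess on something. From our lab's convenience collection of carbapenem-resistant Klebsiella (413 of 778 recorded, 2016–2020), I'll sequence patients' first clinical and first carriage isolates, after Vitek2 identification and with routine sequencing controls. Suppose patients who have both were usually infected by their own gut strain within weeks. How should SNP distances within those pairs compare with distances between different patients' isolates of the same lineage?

I start with what SNP comparison relies on. It separates sources best when one colony represents a patient's population and different patients' strains have had time to diverge. Klebsiella accumulates very roughly five to ten substitutions per genome per year, so a few weeks should add zero to two. The gut may already hold some diversity, which could add several more between two picked colonies.

My main concern is that carbapenem-resistant Klebsiella often spreads as a few young hospital clones, so different patients can carry nearly identical genomes. To erase the contrast, though, almost every isolate of a lineage would have to come from one brief outbreak. Across five years, I would expect repeated introductions and diverging transmission chains, so most between-patient pairs should be separated by months or years of evolution. Mixed carriage could work the other way, producing a distant pair even when the gut was the source, but that should affect a minority.

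I also wonder whether the stored isolates favour particular wards or specimens. That could distort lineage frequencies and shift the between-patient distribution, but it cannot change the distance within a given pair. With about 53% of recorded isolates available, selection would have to be extremely concentrated on one outbreak to remove the difference.

So I expect within-patient pairs to be clearly closer, mostly around 0–5 SNPs and usually under about 10, against roughly tens to a hundred or more between patients of the same lineage. I would map to a close reference for each lineage, mask recombination, and compare each clinical isolate with both its own carriage partner and its nearest neighbour from another patient. Recent transmission will produce some overlap at the low end, where a close match alone cannot establish the source, but the overall contrast should hold.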